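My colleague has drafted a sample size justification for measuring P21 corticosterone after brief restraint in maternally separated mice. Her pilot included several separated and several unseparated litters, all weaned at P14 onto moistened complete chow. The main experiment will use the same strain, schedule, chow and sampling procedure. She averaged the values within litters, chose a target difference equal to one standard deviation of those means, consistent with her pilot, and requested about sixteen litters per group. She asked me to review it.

Her calculation is appropriate, and she can proceed.

Borrowing an effect size goes wrong in this model when the weaning food changes. Low-protein, vitamin-free recovery gel can reduce growth and raise resting corticosterone, whereas moistened chow tends to leave both near control values. An estimate from gel-fed pups may thus include malnutrition and say little about chow-fed pups.

Here, every litter in both the pilot and the main experiment receives the same complete chow. No deficient gel contributed to her estimate, and she is carrying nothing across diets. Both groups are also weaned on the same day, so the comparison addresses daily separation itself.

The usual calculation applies. For 80% power at two-sided α = 0.05, litters per group are approximately 16 × (SD/difference)². Her target difference equals the standard deviation of litter means, which gives about sixteen. Averaging within litters correctly avoids counting siblings as independent.

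Pilot estimates are imprecise, so an ordinary allowance for that uncertainty and for lost litters is sensible. She needs no additional diet group or feeding pilot.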